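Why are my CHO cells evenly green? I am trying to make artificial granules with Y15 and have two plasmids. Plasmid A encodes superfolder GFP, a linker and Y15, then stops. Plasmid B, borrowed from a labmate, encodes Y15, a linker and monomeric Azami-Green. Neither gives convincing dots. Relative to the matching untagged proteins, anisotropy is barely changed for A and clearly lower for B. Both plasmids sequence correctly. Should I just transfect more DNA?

More DNA is unlikely to be the best fix, because your constructs probably look alike for different reasons.

A seems to be barely assembling. Its Y15 is at the very C-terminus, where the tag can work poorly. Reclone it with all fifteen residues at the front, followed by a short glycine linker and GFP. Alternatively, keep the order and add HA immediately after Y15. Don't assume that any other tail will do, since this behavior is unexplained and only lightly documented. Keep old A as a reference and compare cells of similar brightness. Success should bring anisotropy down to roughly half the untagged value.

B is probably clustering already. Closely packed fluorophores exchange energy, which lowers anisotropy even when the clusters are too small to resolve. Dots apparently need the cargo to oligomerize as well, and yours is a monomer. You can confirm assembly by pelleting a lysate beside the untagged control.

For dependable granules, put Y15 on the N-terminus of tetrameric Azami-Green and co-express tagged monomers as clients. Repaired A should also give dots, mostly nuclear unless you add an export signal.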